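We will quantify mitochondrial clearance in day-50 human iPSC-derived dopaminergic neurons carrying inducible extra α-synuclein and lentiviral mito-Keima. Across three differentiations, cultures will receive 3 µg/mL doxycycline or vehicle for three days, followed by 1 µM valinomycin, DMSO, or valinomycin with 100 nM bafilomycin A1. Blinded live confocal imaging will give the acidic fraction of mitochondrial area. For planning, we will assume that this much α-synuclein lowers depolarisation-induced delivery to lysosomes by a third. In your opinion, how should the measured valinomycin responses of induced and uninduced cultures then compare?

The induced cultures should show a valinomycin response roughly two-thirds that of the uninduced cultures, measured as the rise in acidic fraction above each group's own DMSO baseline. For illustration, if uninduced neurons rise from 5% to 20%, induced neurons with the same baseline should reach about 15%. Bafilomycin should largely abolish the rise in both.

Mito-Keima shifts its excitation on reaching acidic lysosomes and resists degradation there, so the added acidic area approximately tracks cumulative delivery, provided imaging precedes a plateau. Expressing it as a fraction of mitochondrial area largely accounts for differences in mitochondrial content.

Only the induced cultures receive doxycycline, which can inhibit mitochondrial translation, so it is reasonable to ask whether it contributes. To distort this comparison, it would have to weaken depolarisation or impede the subsequent delivery to lysosomes. At 3 µg/mL, roughly 6–7 µM, for three days, some reduction in mitochondrial translation is possible, but existing respiratory complexes turn over slowly in these non-dividing cells. Moreover, 1 µM valinomycin collapses the potential directly as a potassium ionophore, and PINK1, parkin and the autophagy machinery are all made on cytosolic ribosomes. Any modest shift in basal mitophagy is captured by the doxycycline-plus-DMSO group. Doxycycline is therefore unlikely to change the expected ratio appreciably.

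Calculate the baseline-subtracted responses within each differentiation, treating the three differentiations as the replicates, and plan for an induced-to-uninduced ratio near 0.67.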